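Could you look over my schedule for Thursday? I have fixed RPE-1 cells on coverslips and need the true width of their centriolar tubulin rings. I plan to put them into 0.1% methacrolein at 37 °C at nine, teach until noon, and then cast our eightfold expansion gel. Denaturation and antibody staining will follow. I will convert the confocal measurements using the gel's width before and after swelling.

Start after your class, because the methacrolein step should last just 7–10 minutes. A whole morning would leave the rings about a third smaller, and measuring the gel would not reveal the loss.

Set a timer, aspirate when it rings, and wash three times in PBS for five minutes each before casting. This optimum has not been widely tested, so image about 20 centrioles end-on and divide their mean width by an independent native value for the same marker. Use your gel measurement for conversion only if the two factors agree.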